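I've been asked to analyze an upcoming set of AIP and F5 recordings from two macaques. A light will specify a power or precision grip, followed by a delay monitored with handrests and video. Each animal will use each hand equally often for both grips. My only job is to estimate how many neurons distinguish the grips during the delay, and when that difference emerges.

My first thought is whether I can trust the stillness criterion. It can fall short when the question concerns which hand will move. Accepted trials can carry tiny movements that reveal the instructed hand, although that knowledge extends to just one monkey, and those movements might underlie a short burst of hand tuning after the cue.

My comparison, however, is between grips, and the hands contribute equally to both. A tendency to stir the cued hand would fall on both sides of my contrast. Grip tuning also appears unaffected by this problem, and grip type isn't decodable from a trace of hand luminance and position. Such a trace could overlook finger shaping, so I'll describe stillness at the resolution we measure. The ordinary analysis fits this job.

1. I'll keep correct trials that pass the handrest and video criteria, and confirm from the trial counts that the balance survives exclusions.
2. I'll align spikes to the grip cue and calculate each neuron's rate in a fixed delay window that ends before the earliest go signal.
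3. I'll fit firing with grip, hand and their interaction, and use the grip effect to identify tuned neurons, correcting for multiple tests.
4. I'll repeat the grip comparison in sliding windows to estimate onset. For significance, I'll permute grip labels within each hand and account for testing many time points.
5. I'll report the tuned fraction, effect sizes and onset times for each area and animal, with confidence intervals.

Nothing in this question calls for matching trials by motion or filtering out animal-specific hand components. I'll use the accepted trials as they are and read a reliable power-versus-precision difference as delay-period grip tuning.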